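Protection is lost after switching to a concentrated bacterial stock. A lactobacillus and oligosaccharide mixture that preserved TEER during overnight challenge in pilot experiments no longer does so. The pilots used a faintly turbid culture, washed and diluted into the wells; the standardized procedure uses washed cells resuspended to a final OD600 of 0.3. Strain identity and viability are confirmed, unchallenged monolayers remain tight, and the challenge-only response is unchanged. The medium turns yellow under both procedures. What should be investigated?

Investigate bacterial dose first. An OD600 of 0.3 is roughly 10^8 CFU/mL, whereas a faintly turbid culture diluted into wells probably delivered tens to hundreds of times less. Overnight protection by lactobacilli with oligosaccharides can peak near 10^5 CFU/mL and vanish above 10^7, perhaps partly because a heavy inoculum reaches full density without the sugar's help. Yellow medium doesn't show that doses match or that acid is at fault, since a small inoculum also grows dense and can protect at around pH 5.

Recreate the pilot preparation and run it beside tenfold dilutions from OD 0.3 down to about 10^3 CFU/mL, as the optimum may differ for your strain and challenge. Keep the sugar constant, and include sugar alone and each dose without sugar. Test each with and without challenge, since overdosed monolayers can stay tight until challenged. Plate the inocula, and measure TEER and apical pH at about four hours and at the end, reading pH promptly after removal from the incubator.

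If dilution restores protection, standardise on CFU per insert at the dose where the mixture most exceeds the summed effects of its components, and confirm it in a separate run. If a high dose is required, shorten exposure to two to four hours or refresh the apical medium. Avoid adding HEPES just to correct the colour, since neutralising the acid may weaken protection.

If only the pilot preparation works at matched CFU, growth phase is the next suspect, as faint cultures are usually exponential and dense ones often stationary. Harvest at the pilot density, wash and resuspend to the effective dose. If the new stock is used straight from frozen, compare it with freshly grown cells too.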